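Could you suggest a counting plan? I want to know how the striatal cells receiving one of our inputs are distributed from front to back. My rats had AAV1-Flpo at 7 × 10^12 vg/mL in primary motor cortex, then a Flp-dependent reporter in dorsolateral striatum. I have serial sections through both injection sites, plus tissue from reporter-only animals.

Go ahead with ordinary counts. Direction becomes ambiguous when the target projects back, because AAV1 also travels retrogradely. With globus pallidus injections, for example, labeling appears mainly anterograde, but needs comparing against terminal and retrograde tracer distributions. You injected motor cortex, which receives no striatal projection, so that comparison is unnecessary.

Labs report mixed results with AAV1 spread, so inspect your sections for confined injections and reporter leak. Then count somata at regular intervals within the reporter's spread, plot density against position for each rat, and report putative cortical recipients.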